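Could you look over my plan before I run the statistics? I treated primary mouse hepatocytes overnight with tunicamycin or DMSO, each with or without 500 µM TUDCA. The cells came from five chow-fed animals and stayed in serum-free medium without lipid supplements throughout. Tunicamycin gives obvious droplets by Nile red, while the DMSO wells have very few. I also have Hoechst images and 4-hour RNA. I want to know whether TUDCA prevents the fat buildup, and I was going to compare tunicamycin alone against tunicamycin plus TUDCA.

Go ahead with that comparison. I would ask for more if you had driven the cells toward maximal steatosis with palmitate, because a chaperone that works at a light load can appear inactive at a heavy one. That situation calls for several palmitate levels, each with its own fatty-acid-only control. You supplied no fat, however, and your DMSO wells already provide the right baseline.

Calculate Nile red signal per nucleus and average the technical replicates for each mouse. Fit a model with tunicamycin, TUDCA and their interaction, treating mouse as a blocking factor. Report your planned contrast with a confidence interval. The interaction tells you whether TUDCA removes more lipid from stressed cells than from resting ones.

Look at the Hoechst counts to make sure that the treatments left similar numbers of cells, then run CHOP and spliced XBP1 on your RNA. If those fall along with the droplets, ER stress probably contributes, although TUDCA is not specific enough to prove it. If the markers stay high, unchanged lipid leaves the mechanism open.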